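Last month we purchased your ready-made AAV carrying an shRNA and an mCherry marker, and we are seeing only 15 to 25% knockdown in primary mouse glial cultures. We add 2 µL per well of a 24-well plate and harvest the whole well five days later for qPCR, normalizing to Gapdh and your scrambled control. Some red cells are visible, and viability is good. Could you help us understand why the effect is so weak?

Most likely, too few cells are transduced. If 25% of cells each lose 80% of the transcript, the whole well shows only 20% knockdown. Count mCherry-positive cells against Hoechst-stained nuclei, ideally using anti-mCherry to catch dim cells.

- If only a minority are red, improve delivery. Calculate your dose from the titer, since 2 µL at 10^12 genomes/mL gives 100,000 cells 20,000 genomes each. Try 30,000, 100,000 and 300,000 per cell in half the usual medium overnight, then top up. Match the scrambled control's dose.
- If most are red, five days may be too early, because knockdown can lag behind the marker. Compare days 7, 10 and 14 in near-confluent cultures, as division dilutes the vector.
- If knockdown stays weak despite widespread expression, suspect the shRNA and test two or three others. First check that your primers detect the targeted isoforms.

Co-stain for GFAP and Iba1 too. Microglia resist many AAV serotypes, so if your target is mainly microglial, check which capsid you have. AAV-DJ can transduce cultured neonatal mouse microglia, though results vary between labs, so count red Iba1-positive cells in a pilot. If few are red, siRNA or lentivirus is a better bet than more AAV.

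The most decisive test is qPCR on sorted red cells from knockdown and scrambled wells. Around 70% knockdown or better means the shRNA works and delivery is limiting. If it remains weak, send us those results and the lot number so we can review the construct.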